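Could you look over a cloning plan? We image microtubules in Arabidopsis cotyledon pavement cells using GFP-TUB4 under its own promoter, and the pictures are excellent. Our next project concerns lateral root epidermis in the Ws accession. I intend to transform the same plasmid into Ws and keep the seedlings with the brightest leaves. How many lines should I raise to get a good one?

About ten should do, but alter the plasmid first. Wild-type GFP-TUB4 enters shoot microtubules well while remaining cytosolic in roots. Raising more lines is unlikely to change that, and switching to 35S reduces growth and survival.

Mutate the Thr166 phosphorylation site to alanine, taking the initiator methionine of TUB4 as residue 1. This greatly improves root labelling. Keep GFP at the N-terminus and retain your promoter, of which about 1.5 kb is enough.

Then choose lines by imaging the lateral roots themselves, because leaves do not predict their labelling. Your original plasmid makes a useful control. Score filament crossings per micrometre along a line across each cell, favour low cytosolic background, and verify that the peaks match an independent label such as anti-tubulin staining.

Finally, grow your candidates beside untransformed Ws and compare root elongation, skewing and twisting of cell files. No growth defects are reported for this design, though only from qualitative observation. If you later measure dynamics, validate them with a second marker.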